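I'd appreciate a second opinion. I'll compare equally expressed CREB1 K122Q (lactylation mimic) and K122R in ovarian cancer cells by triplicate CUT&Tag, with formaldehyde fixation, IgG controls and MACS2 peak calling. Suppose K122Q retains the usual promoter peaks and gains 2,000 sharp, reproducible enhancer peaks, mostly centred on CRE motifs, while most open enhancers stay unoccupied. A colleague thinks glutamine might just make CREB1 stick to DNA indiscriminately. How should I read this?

Read it as sequence-specific recruitment of K122Q to an additional set of enhancers. Your colleague's explanation doesn't fit the pattern.

An indiscriminately sticky CREB1 would give broad or diffuse signal that follows accessibility, especially in CUT&Tag, where Tn5 already favours open chromatin. It would appear at most open enhancers, with no reason to centre on a particular sequence. You have sharp, reproducible peaks centred on CRE motifs, most open enhancers remain empty, and the normal promoter sites are retained. Equal expression also excludes simply having more protein to fill weak sites.

The position of the substitution agrees with this. K122 lies in the kinase-inducible region, far from the C-terminal bZIP domain that reads DNA, and replacing lysine with glutamine removes a positive charge, which is an unlikely way to increase general attraction to DNA. Altered cofactor interactions that stabilise CREB1 at selected CREs are more plausible.

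You can report that the lactylation mimic occupies about 2,000 additional, mostly CRE-containing enhancers relative to K122R, while keeping its usual promoter targets.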